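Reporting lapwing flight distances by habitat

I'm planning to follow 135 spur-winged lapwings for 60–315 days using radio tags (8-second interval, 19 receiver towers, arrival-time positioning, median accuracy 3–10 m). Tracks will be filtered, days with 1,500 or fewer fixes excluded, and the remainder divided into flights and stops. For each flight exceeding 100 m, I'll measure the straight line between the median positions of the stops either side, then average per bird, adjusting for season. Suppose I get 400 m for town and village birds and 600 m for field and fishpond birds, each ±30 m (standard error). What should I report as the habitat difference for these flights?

We have two means, 400 m and 600 m, so let's see whether the tracking could manufacture a 200 m gap between them.

Buildings can reflect signals and add interference, making town positions less accurate. But our typical error is 3–10 m, and each endpoint is the median of a stop's fixes, which suppresses scatter and outliers. Even if town errors were several times worse, they would change a 400 m displacement by metres to a few tens of metres. We also aren't summing a noisy path, so the errors don't accumulate. To explain the gap this way, we would need many false jumps exceeding 100 m that survive filtering and persist long enough to look like stops. That is unlikely at this accuracy.

We might also worry about which flights we capture. At roughly 10 m/s, a 100 m flight lasts little more than one sampling interval, so we could miss some short hops or merge flights across very brief stops. Flights of 400–600 m span several fixes, however, and the same rules apply to both groups. We would need a large, habitat-specific loss to erase the difference, and nothing here suggests one. The cutoff does mean that our result describes only flights exceeding 100 m.

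Since we averaged per bird and the groups are separate, the standard error of the difference is the square root of 30² + 30², or about 42 m.

We should report that, for flights exceeding 100 m, season-adjusted straight-line distance averaged 200 m less in town and village birds than in field and fishpond birds, with a 95% confidence interval of roughly 115–285 m. Their flights were about one-third shorter.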